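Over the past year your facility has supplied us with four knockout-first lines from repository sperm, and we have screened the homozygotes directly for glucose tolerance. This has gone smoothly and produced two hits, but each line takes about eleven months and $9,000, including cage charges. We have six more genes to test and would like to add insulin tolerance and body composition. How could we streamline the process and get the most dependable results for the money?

Before ordering anything, look up all six genes at mousephenotype.org. Knockout-first lines largely come from the programmes behind the International Mouse Phenotyping Consortium, whose standard pipeline includes glucose tolerance and DEXA body composition, with free data for individual animals. Some of your planned $54,000 screen may already have been done. Check the allele, zygosity, sex and actual curves, and look up your four finished lines to see how well the results agree with yours.

I would then import only lines that are untested or promising enough to justify insulin tolerance, which is not a core test. Check homozygous viability first, and ask about live mice, which can save about three months. Run the lines in parallel, with six to eight heterozygous pairs each. About 100 pups should give 12 homozygotes and 12 wild types per sex, and genotyping before weaning keeps cage charges down.

For dependable results, order the tm1b or another deletion allele where available. The unconverted tm1a allele is a gene trap that can leak through splicing and often carries a neo cassette that can affect neighbouring genes. Treating IVF embryos with cell-permeable Cre converts it without a separate deleter cross. Keep tm1a if you want conditionals later, or use CRISPR exon deletion where no suitable line exists.

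Treat tm1a negatives, including those in the database, as provisional. Some traps are true nulls, but others leave enough protein to spare one tissue despite a strong phenotype in another. Before dismissing your two negative genes, measure correctly spliced transcript and, if possible, full-length protein in the relevant tissues, such as islets, liver, muscle and fat. If either persists, convert to tm1b and retest.

Run all three tests on one cohort, with body composition by NMR at 11 weeks, glucose tolerance at 12 and insulin tolerance at 13, shifting the ages to match your earlier screens. Typical intraperitoneal doses are 1 to 2 g/kg glucose after a six-hour fast and 0.5 to 0.75 U/kg insulin after four hours. Pilot the insulin dose in each sex, with rescue glucose ready. Test blind against littermates, and collect plasma at 0 and 15 minutes during the glucose test, since insulin levels help separate poor secretion from resistance without extra mice.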